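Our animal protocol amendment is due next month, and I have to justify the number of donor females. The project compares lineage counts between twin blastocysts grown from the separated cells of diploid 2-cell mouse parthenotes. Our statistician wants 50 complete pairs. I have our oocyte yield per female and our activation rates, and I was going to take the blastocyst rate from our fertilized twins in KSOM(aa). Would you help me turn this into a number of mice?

Request a pilot first, because that borrowed rate could leave you far short. Split parthenotes can largely fail in KSOM(aa) even where fertilized twins and intact parthenotes grow. The evidence is from one laboratory, so measure it yourself.

Culture about 25 split parthenotes each in SAGE 1-Step and another single-step human IVF medium, sharing activation batches. For your chosen medium, take a lower confidence bound on the fraction giving two blastocysts. Multiply it by the diploid 2-cell fraction, pair survival after splitting, pair recovery through imaging and oocytes per female. Divide 50 by that product and round up.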